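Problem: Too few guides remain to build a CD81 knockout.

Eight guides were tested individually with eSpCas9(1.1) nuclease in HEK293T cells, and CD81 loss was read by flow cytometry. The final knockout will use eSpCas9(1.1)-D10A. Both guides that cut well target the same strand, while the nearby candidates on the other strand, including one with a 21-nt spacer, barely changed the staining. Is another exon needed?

Stay with this exon for now. A guide that cuts poorly with the nuclease can work well in a D10A pair, so neither that result nor spacer length justifies rejecting it. Using all eight guides, transfect every opposite-strand, PAM-out pair within roughly 100 bp with eSpCas9(1.1)-D10A, in three independent replicates. Rank pairs by (day 10 knockout fraction − non-targeting background) / day 3 transfected fraction. Discard a guide only when all its pairs clearly lose. Such rescue is documented at few targets and is not guaranteed, so repeat your leaders.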